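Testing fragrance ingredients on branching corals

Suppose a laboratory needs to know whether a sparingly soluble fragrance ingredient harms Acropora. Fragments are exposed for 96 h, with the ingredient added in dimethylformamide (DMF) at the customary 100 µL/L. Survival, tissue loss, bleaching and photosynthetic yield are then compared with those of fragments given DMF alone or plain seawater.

These measurements change when tissue dies or symbionts suffer, so other distress goes unrecorded. *Montipora digitata* can expel its digestive threads (mesenterial filaments) below 100 µL/L DMF, while all four measures appear unaffected at roughly fifteen times that dose.

Where possible, omit the solvent. Stir excess ingredient in seawater for at least 48 h, settle for an hour, and dilute the particle-free middle portion. Otherwise, minimize DMF and count fragments with ejected filaments in both controls. An excess with DMF signals possible confounding. This check matters for *Acropora*, since the evidence comes from one *Montipora* clone.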